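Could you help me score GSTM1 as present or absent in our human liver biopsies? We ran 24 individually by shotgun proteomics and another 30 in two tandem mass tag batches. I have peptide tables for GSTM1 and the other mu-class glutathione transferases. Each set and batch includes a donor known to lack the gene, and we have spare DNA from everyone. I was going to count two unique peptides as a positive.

Donors without GSTM1 can still show several unique peptides, so neither two for presence nor zero for absence is safe.

For individual runs, pool the residues covered by GSTM1-exclusive peptides across biopsies. Plot the percentage each biopsy covers against those peptides' mean abundance. Call strong, almost complete profiles present and patchy traces probably absent, leaving the rest unresolved.

For tagged batches, ignore coverage, because negative channels can show almost every peptide. Compare intensities with that batch's known negative, allowing that positives may be only two- to threefold higher. Confirm calls using your DNA.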